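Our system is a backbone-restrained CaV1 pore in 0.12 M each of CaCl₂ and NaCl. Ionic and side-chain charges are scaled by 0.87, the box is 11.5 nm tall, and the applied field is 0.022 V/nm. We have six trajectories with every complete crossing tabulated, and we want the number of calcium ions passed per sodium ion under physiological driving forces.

An ion of scaled charge fq traversing the box gains energy fqELz. The effective voltage is therefore V = fELz, here 220 mV.

Sodium crosses rarely because resident calcium obstructs it. Every 100 mV supplies about 10 kJ/mol per elementary charge, plausibly enough to undermine that obstruction, though the mechanism is unproven. Voltage therefore need not cancel from the crossing ratio, which can approach one near 200 mV.

Solving for 100 mV gives E = 0.010 V/nm. Run longer at that field or below, and compare ratios only at equal V.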